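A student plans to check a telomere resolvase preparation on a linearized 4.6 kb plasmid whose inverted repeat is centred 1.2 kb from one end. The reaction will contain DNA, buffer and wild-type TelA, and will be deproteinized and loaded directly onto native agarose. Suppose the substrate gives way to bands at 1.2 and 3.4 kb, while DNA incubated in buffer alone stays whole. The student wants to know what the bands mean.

How do fragments of these lengths arise?

A telomere resolvase cuts at its inverted repeat and seals each new end into a hairpin. A linear substrate therefore yields two pieces matching the distances from the site to its ends, here 1.2 kb and 4.6 − 1.2 = 3.4 kb.

When could the same sizes mean something else, and could they here?

T7 endonuclease I can cut Holliday junctions made at inverted repeats by hyperactive TelA mutants mainly into single arms. Those run at the same positions as ordinary resolution products, so such digests need controls to tell the two apart. This student's tube contains wild-type TelA and never receives T7 endonuclease I, so the bands cannot come from that nuclease cutting a junction.

What should the student conclude?

The usual reading applies. The fragments depend on TelA and map to its site, and the buffer control shows that they were not already in the DNA. The student should record ordinary telomere resolution and use the preparation as active enzyme.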